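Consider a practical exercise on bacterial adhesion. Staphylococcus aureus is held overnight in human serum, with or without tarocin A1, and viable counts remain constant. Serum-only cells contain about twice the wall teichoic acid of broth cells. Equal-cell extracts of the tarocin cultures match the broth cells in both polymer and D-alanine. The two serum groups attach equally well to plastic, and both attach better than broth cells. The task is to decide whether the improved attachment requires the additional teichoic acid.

An unchanged phenotype under an inhibitor is uninformative when inhibition has merely been assumed. This is a real concern for non-dividing cells in serum, where a compound that is potent in broth, such as targocil, may still allow teichoic acid to build up. In such cases, the investigator must try inhibitors of other steps and assay the wall.

Here, the extracts come from the treated serum cultures themselves, and both readouts are at broth levels. The remaining fraction of the rise, (inhibitor − broth)/(serum − broth), is therefore about zero. The block worked, and the ordinary interpretation applies.

Proceed with the standard comparison. Subtract the blank from each adhesion reading, average technical replicates within each independent culture, and estimate the difference between the two serum groups with a confidence interval. If that interval excludes a meaningful loss of attachment, conclude that the improvement does not require the additional teichoic acid under these conditions.

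Word the conclusion in terms of the increase, since the polymer that the cells brought from broth is still present.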